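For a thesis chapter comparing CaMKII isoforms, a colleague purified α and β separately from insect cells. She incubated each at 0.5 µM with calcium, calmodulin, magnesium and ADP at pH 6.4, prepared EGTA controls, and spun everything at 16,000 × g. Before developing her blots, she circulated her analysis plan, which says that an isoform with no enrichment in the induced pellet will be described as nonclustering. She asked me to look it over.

I told her that this rule is unsafe for β. Its clusters are probably smaller or more open, and most would miss her pellet however strong the α band looked. She should prepare fresh reactions from stock pre-spun at 100,000 × g for 45 min, then centrifuge them at 100,000 × g for 30 min, keeping both runs at 4 °C. The evidence for clustering is a higher pellet/(pellet + supernatant) value than in her EGTA controls, which also account for any free holoenzyme that the harder spin collects.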